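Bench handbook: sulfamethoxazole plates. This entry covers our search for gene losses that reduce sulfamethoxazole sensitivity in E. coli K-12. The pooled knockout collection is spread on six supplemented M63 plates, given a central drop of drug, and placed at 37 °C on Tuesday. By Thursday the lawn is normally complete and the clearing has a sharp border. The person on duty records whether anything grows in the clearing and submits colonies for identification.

1. Photograph on Thursday, logging empty clearings as inconclusive. The lawn grows in little drug, while resistant cells further in can remain partly inhibited and invisible.
2. Score the following Tuesday, on day seven. Sulfonamides need about a week, although 48 hours suits other classes. The minimum wait is unknown, so photograph daily if you want to establish it.
3. Incubate parent-only plates equally long, because spontaneous mutation and fading inhibition also yield colonies.
4. Report clearings still empty on day seven as "no resistance detected under these conditions", since weak effects can be missed.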